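Three subunits pack together at the tip of HIV's envelope protein. In electron micrographs, some antibody fragments turn up only on stray subunits, as though they had wrecked the trio. More probably, packing hides their site, since a more open version can bind them and stay whole. A site can be present yet unreachable.

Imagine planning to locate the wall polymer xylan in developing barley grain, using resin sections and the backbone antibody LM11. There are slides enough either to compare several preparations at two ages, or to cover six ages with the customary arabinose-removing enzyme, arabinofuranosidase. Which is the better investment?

Either survey infers presence from attachment, so the most sheltered material will look the rarest. Here the shelter would come from xylan's own side groups instead of neighboring subunits. In differentiated oat, the enzyme leaves three to four cell layers misleadingly dark beneath the aleurone, the endosperm's outer tissue. A similar false gap in barley is only a suspicion, but surveying more ages wouldn't expose it.

So compare preparations. The dark oat layers label strongly after sodium hydroxide, probably because acetyl groups come off. Swell adjacent barley sections in 2 M urea for 30 minutes, wash, and apply buffer, enzyme or alkali, trying 0.1 M for 30–60 minutes. Wash until neutral, stain, and image identically. If alkali reveals additional walls, use it for the survey.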